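When one score merges responses that behave differently, a large change can disappear.

Neurons driven by alternating current sometimes fire at two opposite points in each cycle. The standard measure of synchrony treats spike timings as arrows and averages them, so the two clusters cancel and a tightly driven cell looks indifferent.

Likewise, a resistance gene can spare a virus-infected plant most of its yellowing while its leaves still curl. An overall disease grade follows the curling and understates the protection. Both summaries lose a distinction that was visible in the observations.

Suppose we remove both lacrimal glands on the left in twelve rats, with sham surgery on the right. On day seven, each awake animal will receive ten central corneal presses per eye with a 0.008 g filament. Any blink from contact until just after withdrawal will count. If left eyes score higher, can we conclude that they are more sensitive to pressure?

This count also contains two responses. Blinks during pressure and on release, like yellowing and curling, need not change together, and like the spike clusters they can offset each other. Here the error can go beyond cancellation. Limited evidence shows that at one week pressure blinks can fall while release blinks lift the total above sham. A higher score could therefore come from a less responsive eye. Score the two separately:

1. Film the tip and lids, marking contact and departure.
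2. Pilot a one-second hold and a half-second release window.
3. Take the percentage of applications with closure beginning during contact as sensitivity.
4. Report release-only and combined percentages beside it, claiming greater pressure sensitivity only if the pressure score rises.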